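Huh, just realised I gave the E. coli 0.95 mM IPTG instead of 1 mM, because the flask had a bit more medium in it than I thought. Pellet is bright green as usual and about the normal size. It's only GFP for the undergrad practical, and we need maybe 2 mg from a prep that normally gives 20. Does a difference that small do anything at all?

No, it makes no practical difference. For the usual lac and T7 expression systems, 1 mM IPTG is comfortably more than you need for full induction, and many constructs express just as well at half that or less. A 5% shortfall will be lost in the ordinary variation between cultures.

Your pellet has already given you the answer, too. Bright green means plenty of folded, mature GFP, and the normal size means the cells grew as usual. You only need a tenth of your normal yield, so there is lots of room to spare.

Carry on with the prep as planned, or freeze the pellet until you need it.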